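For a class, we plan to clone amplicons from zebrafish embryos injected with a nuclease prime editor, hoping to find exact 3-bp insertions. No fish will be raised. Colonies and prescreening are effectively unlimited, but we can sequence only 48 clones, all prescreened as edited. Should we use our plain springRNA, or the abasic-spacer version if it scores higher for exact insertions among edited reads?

Poor germline transmission is the usual worry, but you aren't breeding anything.

You are ranking by a fraction whose denominator differs between treatments, which can manufacture an improvement. On exon arrays, similarly, exons falsely look skipped when their gene's rise in expression is overestimated. In embryos, the spacer removes scaffold-containing products without detectably adding exact ones, so it can mislead anyone who needs more exact alleles per embryo. They need a pegRNA with a homology arm.

Your 48 clones, however, are drawn only from edited molecules. The exact share of that pool is your chance of success per clone, even if it rises solely because faulty products vanish. If the spacer version scores higher, use it and sequence as planned.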